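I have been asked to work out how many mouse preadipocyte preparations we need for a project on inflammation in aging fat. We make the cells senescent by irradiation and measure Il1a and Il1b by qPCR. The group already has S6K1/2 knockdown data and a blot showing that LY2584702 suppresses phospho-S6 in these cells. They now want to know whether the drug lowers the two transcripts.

My first thought was to reuse the knockdown effect, but the blot cannot justify that. In human fibroblasts undergoing RAS-induced senescence, depleting either kinase lowers cytokines with little change in phospho-S6, while this drug suppresses phospho-S6 and only slightly lowers IL1A and IL1B. That evidence covers one compound in one model, so our cells need their own pilot.

Until then, I will assume a 20% reduction as a planning judgment and warn the group that we may detect nothing. In cycles, that is δ = −log2(0.8) = 0.32.

I will split each independent pilot preparation between vehicle and drug and calculate s, the standard deviation of the paired ΔCt differences. For 80% power at two-sided α = 0.025 per gene, I need about 9.5(s/δ)² + 3 pairs. If s were 0.4, that would mean 18 preparations, whereas expecting a halving would suggest only five.

I will run combined knockdown and Torin1 as positive controls, and confirm that the drug lowers phospho-S6 while sparing phospho-4EBP1 and growth arrest. Even a convincingly weak response would not make S6K dispensable.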